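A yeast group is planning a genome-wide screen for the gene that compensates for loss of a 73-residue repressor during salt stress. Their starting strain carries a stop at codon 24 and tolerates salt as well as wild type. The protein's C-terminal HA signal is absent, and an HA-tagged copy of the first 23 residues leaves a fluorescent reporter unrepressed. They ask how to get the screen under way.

Compare the untagged stop allele with an allele that makes no peptide before screening anything.

**1. Why might there be no compensating gene to find?**

The remaining 23 residues may still do the job. They end before the tag, so the blot misses them, and attaching HA could be what inactivated the tested fragment. Such behavior has little documentation, and its frequency is unknown.

**2. How should the group check?**

They should list all possible products and build a null that eliminates them, for example by removing every in-frame start. They should then measure normalized fluorescence for wild type, the exact untagged mutant, the null and an empty control together, keeping transcripts closely matched. Retained activity equals (null − mutant)/(null − wild type). Roughly zero supports loss of repression, and roughly one or more indicates retention.

**3. What determines whether the screen proceeds?**

The null's salt tolerance decides it. If the null is normal, the repressor is dispensable under those conditions, and they can screen in that background. If only the null is sensitive, they should instead test whether the untagged fragment restores tolerance.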